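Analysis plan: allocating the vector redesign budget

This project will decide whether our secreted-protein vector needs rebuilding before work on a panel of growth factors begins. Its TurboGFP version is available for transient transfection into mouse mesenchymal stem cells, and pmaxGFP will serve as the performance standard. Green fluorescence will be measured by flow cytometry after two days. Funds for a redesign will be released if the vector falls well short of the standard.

The funding decision will rest on constructs with identical reporter inserts. In these cells, transiently expressed TurboGFP reads dimmer and yields fewer positives than the pmaxGFP protein, so the available pair could make a sound backbone look defective. We will therefore replace TurboGFP with the pmaxGFP insert and transfect both backbones in parallel. Percent positive and mean intensity of positives will be calculated for intact cells, using a nonfluorescent plasmid control to define the threshold. Redesign funds will be released only for a substantial deficit that persists after this replacement.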